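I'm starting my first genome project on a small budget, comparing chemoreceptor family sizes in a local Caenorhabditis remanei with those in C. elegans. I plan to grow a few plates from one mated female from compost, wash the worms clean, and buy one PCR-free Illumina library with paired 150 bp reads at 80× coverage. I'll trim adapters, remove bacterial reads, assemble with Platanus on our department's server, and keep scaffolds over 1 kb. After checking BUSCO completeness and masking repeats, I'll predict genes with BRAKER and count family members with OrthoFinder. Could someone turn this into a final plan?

Your sequencing should recover most genes. PCR-free reads at 80× are ample unless bacteria take a large share, which washing should limit, and short reads can span the compact introns of many chemoreceptor genes. The harder question is whether one predicted gene will equal one real locus.

C. remanei outcrosses and is extremely diverse, so a wild female and her mates will contribute four or more haplotypes to your plates. Platanus merges many alleles, but the most divergent may assemble separately, and OrthoFinder will count them as duplicates. Against the essentially homozygous C. elegans reference, that would look like family expansion. I think some inflation is likely, though I can't predict how much. BUSCO duplication could warn you, but its conserved genes may merge cleanly while chemoreceptors stay split. Inbreeding would take months, often kills lines, and can leave substantial heterozygosity. Read depth is a cheaper remedy, because separated alleles share one locus's worth of reads, whereas true duplicates each bring their own.

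The opposite risk is that BRAKER misses or fuses divergent, tandemly arranged receptors that have been carefully curated in C. elegans. That could hide a real expansion, and you cannot rely on the two errors cancelling.

Keep your culture, library and assembly plan, but estimate family sizes from depth. Map the cleaned reads back, retaining one placement per read even when ambiguous, divide each receptor's coding depth by the median for single-copy BUSCO genes, and sum within families, weighting partial genes by their fraction of full length. Also run the C. elegans genome through the same masking and BRAKER steps, and use those counts as your comparison. Report raw and corrected numbers together, treating only differences that survive correction as candidate expansions or losses. None of this requires more sequencing.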